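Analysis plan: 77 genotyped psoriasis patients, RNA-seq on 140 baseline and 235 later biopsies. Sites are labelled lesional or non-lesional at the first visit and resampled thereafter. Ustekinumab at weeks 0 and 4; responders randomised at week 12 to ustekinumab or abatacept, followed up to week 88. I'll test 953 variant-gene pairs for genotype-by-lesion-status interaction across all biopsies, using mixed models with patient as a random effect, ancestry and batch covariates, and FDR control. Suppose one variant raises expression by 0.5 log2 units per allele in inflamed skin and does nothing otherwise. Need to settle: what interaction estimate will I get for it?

A keratinocyte in a baseline plaque is exposed to IL-17 and related cytokines, and the variant raises expression by 0.5 log2 units per allele. Ustekinumab then blocks IL-12 and IL-23. Over the following weeks, that drive fades and the epidermis is replaced by much quieter cells. When a responder's site is resampled, the variant is doing little or nothing, yet the biopsy is still labelled lesional. Some sites remain inflamed or relapse, particularly after ustekinumab withdrawal, but many will have resolved.

The interaction therefore estimates approximately 0.5 multiplied by the fraction of lesional-labelled biopsies that are still inflamed. For the dilution to be negligible, nearly all later plaques would have to stay active, which is implausible with an effective treatment. Assuming an even split between site types, there are about 70 baseline and 118 later lesional biopsies. If the later ones retain none of the effect, the estimate is about 0.19. If they retain a quarter on average, it is about 0.26, and if half, about 0.34. Patient random effects, covariates and FDR control do not correct this misclassification.

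The expected estimate is thus roughly 0.25 log2 units per allele, plausibly 0.2–0.35, and it may miss the FDR threshold. To recover something near 0.5, test the interaction in baseline biopsies alone, or replace the label with an inflammation score for each biopsy. That score should exclude the tested gene and be scaled from 0 for baseline non-lesional skin to 1 for baseline plaques.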